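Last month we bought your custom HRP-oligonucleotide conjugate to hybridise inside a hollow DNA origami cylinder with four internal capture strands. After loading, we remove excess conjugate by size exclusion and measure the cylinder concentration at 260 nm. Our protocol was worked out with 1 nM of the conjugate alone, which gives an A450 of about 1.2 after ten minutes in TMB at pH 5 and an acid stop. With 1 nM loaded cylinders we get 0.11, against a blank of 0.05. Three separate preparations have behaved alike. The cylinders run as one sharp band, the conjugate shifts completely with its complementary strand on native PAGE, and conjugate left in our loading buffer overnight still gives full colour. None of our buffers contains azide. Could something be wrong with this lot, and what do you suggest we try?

The lot is unlikely to be at fault, since your controls show that it both hybridises and stays active. Loaded cylinders can be far slower with TMB than free conjugate, even with four capture strands: A260 counts empty cylinders, and the DNA may hinder the enzyme or exclude TMB. Some cages speed HRP up instead, so check yours. Your net signal is about twentyfold lower, so titrate 5 to 40 nM cylinders.

Assay 1 nM conjugate with and without 1 nM cylinders lacking capture strands. Also digest loaded cylinders with DNase I at neutral pH before assaying. Suppression by empty cylinders, or recovery after digestion, implicates the DNA, so use more cylinders or try oPD, which may suffer less.

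If neither changes the signal, suspect loading. Check the capture strands' sequence and orientation, remove excess staples first, and load overnight with fivefold conjugate per site. Moving a capture strand outside will test access.

If the conjugate also fails to load there, send us the lot number and results so we can investigate.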